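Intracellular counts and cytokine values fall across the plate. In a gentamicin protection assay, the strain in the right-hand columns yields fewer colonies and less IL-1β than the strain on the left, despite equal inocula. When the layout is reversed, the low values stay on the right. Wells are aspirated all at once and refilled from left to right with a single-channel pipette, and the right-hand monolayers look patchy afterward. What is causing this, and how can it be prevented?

The right-hand monolayers are almost certainly drying out while they wait to be refilled. Damaged cells detach or admit gentamicin, lowering colony counts and leaving fewer cells to make IL-1β.

Aspirate and refill one column at a time, ideally with a multichannel or repeating pipette, so that wells sit empty for only seconds. Leave a thin film of liquid, use gentle suction and add warm medium down the wall.

To confirm the fix, infect a whole plate with one strain and compare monolayers and counts on both sides. If patchiness remains, replace vacuum aspiration with hand pipetting.

Repeat the strain comparison with both strains spread across the columns, since position confounded the earlier results.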